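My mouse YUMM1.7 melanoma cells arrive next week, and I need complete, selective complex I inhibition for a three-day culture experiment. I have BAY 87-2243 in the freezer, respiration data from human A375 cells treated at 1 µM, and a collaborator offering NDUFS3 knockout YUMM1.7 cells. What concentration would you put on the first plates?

Most people would reuse 1 µM and look for slower growth, but growth can slow well short of full blockade. Your line could need roughly twenty times that, though species alone is an uncertain guide.

Measure FCCP-stimulated oxygen consumption across doses extending to 20 µM or beyond. Remove the rotenone/antimycin background, divide by the similarly corrected vehicle value, and select the lowest dose giving approximately zero.

Then give your collaborator's knockouts that dose or vehicle for 72 hours with pyruvate and uridine. Equal growth supports selectivity, however large the concentration looks.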